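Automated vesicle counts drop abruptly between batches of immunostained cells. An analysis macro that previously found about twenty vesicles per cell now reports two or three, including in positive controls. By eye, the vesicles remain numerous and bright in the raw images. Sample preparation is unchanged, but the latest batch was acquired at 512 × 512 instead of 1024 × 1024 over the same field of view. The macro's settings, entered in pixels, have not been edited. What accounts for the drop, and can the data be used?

The macro's minimum size filter is almost certainly rejecting the vesicles. Each pixel is now twice as wide, so a vesicle that covered 12 pixels covers about three, and only the largest objects or clumps pass. The data are probably usable, subject to a check:

1. Divide the area limits by four, and halve linear settings such as blur sigma, background radius and minimum separation. Relax any circularity filter, since shape is unreliable for tiny objects.
2. Rerun the positive controls and compare the detection overlays with manual counts in about ten cells, looking for merged neighbors and counted noise.
3. Downsample some older images to 512 × 512 by averaging, and run the adjusted macro. Comparing these counts with the originals estimates the loss from coarser sampling. Include each condition, because small or crowded vesicles suffer most.

If the counts agree, combine the batches, keeping batch as a factor in the analysis. If they fall modestly, downsample all the older images and analyze everything alike, comparing each batch with its own controls. If vesicles span only one or two pixels or often merge, reimage the slides at 1024 × 1024, since upscaling cannot restore detail.

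To prevent a repeat, have the macro read the pixel size and take its settings in micrometers.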